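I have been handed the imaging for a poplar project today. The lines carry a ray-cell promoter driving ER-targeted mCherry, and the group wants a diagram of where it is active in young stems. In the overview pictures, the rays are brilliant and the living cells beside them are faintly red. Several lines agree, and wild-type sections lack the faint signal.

Most people would threshold against wild type and shade everything above it. But that could include free mCherry that missed the ER and traveled through plasmodesmata, which would happen across lines too. I need thin sections through the faint cells' nuclei, exposed for them. I will shade cells with an ER network around a dark nucleus. Filled nuclei and cytoplasm, fading away from the rays, I will label as probable import, with weak expression still possible. I only know of this from Arabidopsis roots, so I will check with ER-targeted CFP.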